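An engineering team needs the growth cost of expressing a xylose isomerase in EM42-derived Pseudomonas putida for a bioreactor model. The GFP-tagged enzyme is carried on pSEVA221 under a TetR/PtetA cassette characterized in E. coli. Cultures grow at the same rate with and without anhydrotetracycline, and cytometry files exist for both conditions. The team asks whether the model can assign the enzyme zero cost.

Write median fluorescence as background plus a signal proportional to enzyme level. Empty-vector cells give E, untreated cells give U = E + kx₀, and treated cells give I = E + kx₁. Subtracting and dividing yields the fold induction:

F = x₁/x₀ = (I − E)/(U − E).

If full expression reduces growth rate by C, and cost is proportional to expression, the growth difference between untreated and treated cultures is C(1 − 1/F). When F is one, that difference vanishes however large C is.

An F near one is the expectation here, because this cassette can lose virtually all repression in this host, even at low copy number. The supporting evidence is sparse, and other TetR/PtetA versions remain inducible, so measure F directly. Compare zero and full inducer at zero, one and two hours in both hosts, including empty-vector cells.

If the P. putida peaks overlap well above E, estimate C as the empty-vector growth rate minus the expressing strain's rate, in medium without xylose. This estimate includes the tag's cost.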